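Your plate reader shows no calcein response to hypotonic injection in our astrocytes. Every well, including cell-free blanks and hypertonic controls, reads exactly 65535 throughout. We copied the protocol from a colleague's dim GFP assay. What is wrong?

The detector is almost certainly saturated. 65535 is the largest value a 16-bit reading can hold, and a gain chosen for dim GFP is probably far too high for calcein. These readings can't be recovered, and they say nothing about whether your astrocytes responded.

1. Lower the gain. Set it on your brightest loaded well to give about half of full scale, then keep it fixed throughout the run.
2. Read a buffer-only blank. It should now be far below the cells. If it is still high, wash out free dye thoroughly and use HEPES-buffered saline without serum or phenol red in black, clear-bottomed plates.
3. If even an empty well saturates at low gain, check the optics. Use about 485 nm excitation and 520 nm emission, with bands that don't overlap. If those are correct, ask for the instrument to be checked.

Once you are on scale, record 20 seconds of baseline, inject gently, and read from the bottom at least once a second for two minutes, one well at a time. Swelling usually raises calcein fluorescence and shrinkage lowers it, often by only a few percent, so normalise each well to its baseline. Include an isotonic injection to reveal artefacts from mixing or cell detachment.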